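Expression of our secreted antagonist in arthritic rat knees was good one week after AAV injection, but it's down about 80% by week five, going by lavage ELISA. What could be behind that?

The likeliest explanation is loss of transduced cells and their vector genomes. Inflamed synovium turns over quickly, and AAV DNA is mostly episomal, so it disappears as cells die or divide. An immune response is a close second, particularly if the antagonist is not the rat protein. T cells can remove producing cells, while antibodies can clear the protein or mask it in your ELISA.

Promoter activity may also have fallen. CMV can be silenced, and both CMV and inflammation-responsive promoters can quieten as a flare subsides.

Start with stored samples. Spike a known amount of antagonist into week-five lavage to check recovery, and test serum for antibodies against it. Correct for lavage dilution using urea if you have paired serum. Then compare vector DNA and transgene RNA in joint tissue at weeks one and five. Falling DNA indicates cell or genome loss, stable DNA with falling RNA points to the promoter, and preservation of both suggests protein clearance or assay interference.

For turnover, inject after controlling the flare or target longer-lived cells such as chondrocytes or nearby muscle. For immunity, use the rat version, and for silencing, try EF1α or CAG. Redosing with the same capsid will probably meet neutralizing antibodies. Include a week-eight group next time, since the remaining 20% may be stable and sufficient to protect the joint.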